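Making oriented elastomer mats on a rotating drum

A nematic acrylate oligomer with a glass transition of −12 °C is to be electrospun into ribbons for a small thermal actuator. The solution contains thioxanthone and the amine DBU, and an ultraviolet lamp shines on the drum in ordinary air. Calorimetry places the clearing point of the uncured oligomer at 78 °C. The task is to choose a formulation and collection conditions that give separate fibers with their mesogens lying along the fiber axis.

Begin with the drum surface at about 50 °C. A cool drum seems safer because it slows flow, but this oligomer stays soft after landing, and only crosslinking fixes it. Undercured fibers merge, relax or wash away. Warmth probably speeds propagation, mobilizes reactive ends and weakens oxygen inhibition enough to outweigh the extra flow. Design every step for rapid gelation.

1. Make the oligomer spinnable by branching short diacrylates with a tetrathiol, since long linear chains dilute the reactive ends. Keep R = 2 × (moles of tetrathiol)/(moles of diacrylate oligomer) below 0.5.

2. Vary precursor length to scan the theoretical crosslink density, (4 − 3R)/(2Mn + RM), where Mn and M are the precursor and tetrathiol molar masses. Multiply by 1000 for mmol/g, and explore around 1 mmol/g. Much looser networks tend to lose alignment, and much denser ones barely move.

3. Dissolve the oligomer in chloroform near 0.3 g/mL. Shorter precursors need more branching and higher concentrations. Add 8–16% thioxanthone and 12–20% DBU relative to oligomer mass.

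4. Warm the drum with an infrared lamp, staying below the uncured clearing point, and hold the chamber near 26 °C. Use 365 nm light at 0.4 W/cm² and a surface speed near 8 m/s.

5. Spin an unheated mat from the same solution, because cure rate is hard to measure during spinning.

6. Wash both mats in dichloromethane. Examine shape by electron microscopy and alignment by polarized microscopy, since either can fail alone. If one is poor, suspect slow curing before trying cooling.

7. Confirm by load-free thermal cycling and X-ray scattering. A Hermans orientation factor around 0.5–0.7 indicates good alignment.

The evidence for warming is qualitative and limited to one chemistry, and chilling is untested. Treat 50 °C as a starting point, and let your paired mats decide.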